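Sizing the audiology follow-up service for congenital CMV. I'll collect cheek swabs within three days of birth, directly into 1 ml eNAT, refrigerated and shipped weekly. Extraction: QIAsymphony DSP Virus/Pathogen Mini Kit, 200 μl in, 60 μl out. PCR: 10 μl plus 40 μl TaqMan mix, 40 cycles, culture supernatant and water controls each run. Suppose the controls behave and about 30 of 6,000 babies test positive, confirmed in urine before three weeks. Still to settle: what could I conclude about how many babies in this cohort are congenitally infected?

Cheek swabs can pick up CMV DNA from breast milk, so a positive swab alone doesn't prove infection. To inflate this count, though, those babies would also need positive urine, which milk residue in the mouth cannot cause. Confirmation before three weeks also effectively excludes infection acquired at delivery or through feeding, which takes longer to appear in urine. Infected newborns usually shed abundant virus in saliva, and eNAT preserves DNA well over a refrigerated week, so few should be missed.

I could conclude that about 30 babies are congenitally infected, or 0.5% (95% interval roughly 0.3–0.7% for the underlying prevalence). I'll plan for about 30 entering audiology follow-up per 6,000 screened.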